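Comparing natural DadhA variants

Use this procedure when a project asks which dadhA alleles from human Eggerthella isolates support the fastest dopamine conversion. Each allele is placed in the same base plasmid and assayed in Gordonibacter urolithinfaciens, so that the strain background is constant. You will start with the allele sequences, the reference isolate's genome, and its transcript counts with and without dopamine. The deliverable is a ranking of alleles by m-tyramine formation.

1. Build the base plasmid from every dopamine-induced gene at the locus, plus regulators (dadhA–I, dadR and dadS). An incomplete base can make every allele look dead.
2. Disregard annotations when deciding what stays. The five essential accessories, dadhD–H, include helicase-domain and hypothetical genes, while the predicted anchor is nonessential.
3. Keep the locus's own accessories, because those from the catechin cluster will not work.
4. Demonstrate product from the reference allele by LC–MS/MS before exchanging dadhA. The requirements come from a single locus, and the ranking depends on an active base.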